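How can a count be repeatable and still wrong? I've been reading about automated pollen scoring, which divides stained, living grains by total grains. Some varieties carry little stained blobs, probably expelled cytoplasm, that get counted as living. Every slide then gives the same inflated viability. Repetition can't expose an impostor that passes the scoring rule each time.

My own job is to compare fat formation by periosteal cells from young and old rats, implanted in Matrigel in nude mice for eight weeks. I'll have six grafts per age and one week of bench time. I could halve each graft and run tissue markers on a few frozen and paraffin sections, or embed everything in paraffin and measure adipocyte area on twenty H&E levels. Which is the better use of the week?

Twenty levels would be my version of more pollen slides. My rule would accept any clear, round hole, and my blobs would be the fat-free vacuoles that these grafts can retain at eight weeks, probably pockets of gel. I'd overstate fat, and if one age group left more gel behind, I could invent an age effect.

Pollen workers can exclude their blobs by size. I have no such boundary, so I need to test contents, and I'll halve the grafts. The frozen halves get Oil Red O and the paraffin halves get perilipin, each with a fat pad processed alongside. A vacuole counts only with a perilipin rim and supporting lipid staining. Nor will I label cell-packed cavities as marrow until I've looked for blood precursors, megakaryocytes and sinusoids, which help distinguish it from inflammation.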